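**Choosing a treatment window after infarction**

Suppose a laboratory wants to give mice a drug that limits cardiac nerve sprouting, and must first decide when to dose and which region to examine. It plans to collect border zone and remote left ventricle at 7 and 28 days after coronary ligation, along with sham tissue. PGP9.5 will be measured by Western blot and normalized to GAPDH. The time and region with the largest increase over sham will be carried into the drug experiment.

Choose the window from nerve fibers seen in sections, and treat the blot as a measure of total myocardial UCHL1, the enzyme that PGP9.5 antibodies detect. Cardiomyocytes make about three quarters of this protein in healthy mouse myocardium. They also supply most of the increase found one and four weeks after infarction. At one week that increase is strongest around the infarct and extends into remote muscle, so the blot can give a persuasive map of sprouting whether or not any nerves have grown.

The band also responds weakly to real changes. Its fractional change from nerves alone equals the nerve share multiplied by the fractional change in nerve protein. With a share of one quarter, a 40% gain adds only 10%. Normalizing to GAPDH does nothing to separate the sources.

Proceed as follows.

1. Before homogenizing, reserve a slice containing border and remote muscle from each heart, and the equivalent level from shams.
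2. Co-stain a few sections from every group and time for PGP9.5 and troponin T. Include an isotype control and keep exposures identical.
3. Inspect the myocytes. Staining above background shows that muscle contributes to the band, while signal too weak to see can still amount to a great deal in a lysate. Cell-specific knockout tissue, if obtainable, offers a reasonable estimate of the share.
4. As a starting approach to innervation, add an independent marker: tyrosine hydroxylase for sympathetic fibers, or vesicular acetylcholine transporter for cholinergic fibers.
5. In matched regions, divide fiber area outside myocytes by myocardial area. Avoid whole-field intensity, which mixes the cell types together again.
6. For any sample available only as lysate, a tyrosine hydroxylase blot against total protein may help. Describe it as sympathetic marker abundance.

The laboratory should schedule its drug experiment around the time and region, if any, in which fiber density rises above sham.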